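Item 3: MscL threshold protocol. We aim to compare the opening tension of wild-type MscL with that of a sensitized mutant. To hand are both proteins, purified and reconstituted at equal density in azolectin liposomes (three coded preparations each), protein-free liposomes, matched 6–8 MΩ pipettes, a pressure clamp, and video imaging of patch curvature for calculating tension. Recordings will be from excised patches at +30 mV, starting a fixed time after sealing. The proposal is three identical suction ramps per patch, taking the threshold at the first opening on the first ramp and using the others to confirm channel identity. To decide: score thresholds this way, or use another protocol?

A lower first-opening tension in the mutant could arise without any change in gating if its patches held more channels, since the first of many opens earlier than the first of few. Equal reconstitution density and matched pipettes limit that difference, and three preparations each guard against one unusual batch. Active channel numbers will still vary, but opening probability rises roughly exponentially at the foot of the activation curve. A twofold difference should therefore move the threshold by only a few tenths of a mN/m, which is small beside the several mN/m needed to open wild-type MscL.

Patch geometry could also make one protein open at lower suction, but calculating tension from imaged curvature accounts for that. Creep and changes in adhesion to the glass could shift thresholds with time or repeated stretching, yet the fixed delay and first-ramp scoring give every patch the same history. Seal flicker is unlikely to pass for early opening, given MscL's very large conductance, the protein-free controls and the two confirming ramps. Coding keeps expectation out of borderline calls.

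If the thresholds instead came out equal, the concern would be missed mutant openings, because sensitized channels can favour brief or partial events. At +30 mV, however, a full opening carries roughly 90 pA in usual recording solutions, so even substates should stand well above the noise. Selective loss of patches could also narrow a difference, but first openings generally occur below rupture tension. Measuring activation midpoints would increase that risk, since it requires driving wild-type patches to saturation, close to lysis, and the comparison does not need that extra quantity.

Score the thresholds as proposed, using the first opening on the first ramp and keeping the later ramps for identification.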